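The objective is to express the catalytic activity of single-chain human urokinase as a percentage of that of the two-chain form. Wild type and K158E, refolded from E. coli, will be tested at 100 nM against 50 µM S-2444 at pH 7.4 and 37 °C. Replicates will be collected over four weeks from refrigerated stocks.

Plain-buffer storage would inflate this percentage, since refolded wild type gains approximately tenfold in activity over a refrigerated month and even plasmin-resistant K158E measures slightly higher. Both will therefore be kept with 10 mM benzamidine, removed by size exclusion directly before each assay.

We will calculate 100 times the blank-corrected single-chain rate divided by the two-chain rate, each per mole. As protection may be incomplete, independent fresh and week-four replicates will be compared for a rise beyond scatter. Because trace two-chain enzyme passes through with the precursor, the percentage will be reported as a maximum.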